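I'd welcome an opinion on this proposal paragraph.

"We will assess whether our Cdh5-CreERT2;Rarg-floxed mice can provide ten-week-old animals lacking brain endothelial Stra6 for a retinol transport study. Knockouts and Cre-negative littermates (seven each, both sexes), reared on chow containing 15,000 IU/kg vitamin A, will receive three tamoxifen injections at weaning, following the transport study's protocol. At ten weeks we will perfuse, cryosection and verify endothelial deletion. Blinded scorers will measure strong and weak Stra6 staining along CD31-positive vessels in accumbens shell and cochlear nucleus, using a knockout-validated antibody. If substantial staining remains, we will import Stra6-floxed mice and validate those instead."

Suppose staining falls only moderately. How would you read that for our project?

The decision here is whether these mice lack endothelial Stra6 at the age and under the conditions needed for the transport study. I would ask first whether a moderate fall could be hiding a true absence. Nonspecific staining is an obvious candidate, but the knockout-validated antibody makes it unlikely, and perfusion reduces signal from blood. Neighbouring cells could contribute some signal along CD31-positive vessels, though I would not assume that they explain substantial staining that follows the endothelium. Scoring weak as well as strong staining also prevents dimmer vessels from being counted as negative.

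Incomplete recombination could leave Stra6 behind, but endothelial deletion is being verified. Lingering protein seems unlikely roughly seven weeks after tamoxifen, and any protein that did persist would also be present during the transport experiment.

Then there is the biology. Stra6 responds to retinoic acid, and deleting Rarg removes only one receptor capable of driving it. On this vitamin A-rich chow, the remaining receptors could plausibly sustain expression. That would matter if the claim were that RARγ has little role in regulating Stra6. The proposal, however, only asks whether this line supplies suitable animals. Restricting vitamin A to push expression lower could alter the very retinol handling you want to study. Likewise, two regions could not establish absence throughout the brain, but substantial staining in either is enough to count against it.

I would read a moderate fall as partial dependence on RARγ, with enough Stra6 remaining to make these mice an unreliable model of its absence. Normal transport could reflect residual Stra6, while reduced transport could reflect other RARγ targets. I am fairly confident in that reading, and I would go ahead as planned, importing and validating the Stra6-floxed mice.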